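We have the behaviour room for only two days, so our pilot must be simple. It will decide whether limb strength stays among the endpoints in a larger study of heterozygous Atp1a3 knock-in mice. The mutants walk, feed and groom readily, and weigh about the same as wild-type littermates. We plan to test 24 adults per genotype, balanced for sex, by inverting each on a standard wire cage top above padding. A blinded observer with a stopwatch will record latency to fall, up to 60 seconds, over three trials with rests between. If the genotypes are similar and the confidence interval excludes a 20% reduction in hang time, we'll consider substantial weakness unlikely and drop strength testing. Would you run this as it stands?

Several things that could spoil a hanging test are already covered. Similar body weights mean similar loads, the sexes are balanced, the observer is blinded, and rests limit fatigue. Stopwatch error is trivial against a 20% difference. Poor coordination or a neurological episode could make an Atp1a3 mutant fall without being weak, but that would lead you to keep strength testing, so it would not cause the costly mistake here.

The result you would act on is similarity, so what matters is whether a substantially weaker mouse would score any differently. A standard cage top offers bars that a mouse can hook with all four feet, and healthy adults can generally hang from it well beyond a minute. Supporting body weight takes only part of their available force. Mutants that walk, feed and groom readily could have lost considerable strength and still last 60 seconds.

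Suppose, for illustration, that wild types could hang for 180 seconds and mutants for 90. You would record 60 for both, despite a halving of endurance. With most scores at the cap, the variance would also shrink, and your confidence interval would comfortably exclude a 20% reduction. Your rule would then tell you to drop the endpoint precisely because the test was too easy. Neither 24 animals per group nor three trials can recover what the cap hides. I can't know that your mice will reach it, but it is likely enough to undermine the decision.

Could you simply wait longer? With 144 trials, a ten-minute cap allows up to 24 hours of hanging, which is too much for two days, and long hangs increasingly reflect motivation and endurance. Measuring peak force takes seconds per pull and has no comparable ceiling. At about five minutes of handling per mouse, all 48 would take roughly four hours.

So I would not run it as it stands. Borrow a grip-strength meter and replace the hang with three rested all-limb pulls per mouse, taken by one blinded operator at a steady speed and angle. Keep the same animals, and drop strength testing only if the confidence interval excludes a 20% reduction in force.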